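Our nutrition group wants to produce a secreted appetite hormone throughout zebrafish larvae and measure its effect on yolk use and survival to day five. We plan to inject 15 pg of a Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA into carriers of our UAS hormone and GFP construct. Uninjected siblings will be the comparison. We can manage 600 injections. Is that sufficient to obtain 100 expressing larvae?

What stands out is ubiquitous Gal4-VPR paired with transposase. At 15 pg, expect that combination to kill virtually all the larvae regardless of the hormone. Six hundred injections will not fix this, and comparison with uninjected siblings would make your hormone look lethal.

Put the hormone and GFP under QUAS and drive them with QF-VPR, which activates similarly and is much better tolerated. If you must keep your UAS fish, test inducible Gal4-VPR or a tissue-specific version, which may suffice for a secreted product. Give the comparison group the same driver and dose with a GFP-only responder.

First titrate the driver in GFP-only fish at 1, 3, 7.5 and 15 pg with transposase, spreading about 100 embryos per condition over three clutches. Dose limits are not well established across laboratories. Add transposase-only and frameshifted-driver-plus-transposase groups, and record deaths and deformities through day five.

Finally, divide 100 by the proportion of injected embryos that finish healthy and green, allow extra for hormone effects, and verify that those larvae make the hormone.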